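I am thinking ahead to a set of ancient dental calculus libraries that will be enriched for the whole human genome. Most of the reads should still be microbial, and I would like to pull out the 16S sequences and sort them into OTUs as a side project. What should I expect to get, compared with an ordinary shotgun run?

I should expect an undiminished 16S proportion and similar overall phylum proportions, but only about half the usual fraction assigned to OTUs. Borrowing a shotgun assignment rate would therefore overcount my usable reads. Whether I actually lose any is a separate question. I'll run a few libraries before and after capture, analyse them identically at equal depth, and compare unique assigned reads per million sequenced, duplicates included in the total. If that yield falls, I'll try more sequencing and check that it helps. If it holds, I'll keep my planned depth.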